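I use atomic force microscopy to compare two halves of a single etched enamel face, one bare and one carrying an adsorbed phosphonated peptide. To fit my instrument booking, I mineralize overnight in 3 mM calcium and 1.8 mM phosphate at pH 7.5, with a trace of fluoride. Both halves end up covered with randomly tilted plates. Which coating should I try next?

Keep this coating and change the bath first. Such a strongly supersaturated solution probably precipitates by itself, covering both halves and hiding any guided growth. Trace fluoride does not guarantee alignment.

Incubate fresh specimens in artificial saliva at 37 °C, renewed daily, and book imaging for days three and six. Look for ordered mineral on the coated half and little on the bare half, then confirm continuity with the enamel in cross-section. Six days rests on limited evidence, so continue longer if the ordered layer is still thin.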